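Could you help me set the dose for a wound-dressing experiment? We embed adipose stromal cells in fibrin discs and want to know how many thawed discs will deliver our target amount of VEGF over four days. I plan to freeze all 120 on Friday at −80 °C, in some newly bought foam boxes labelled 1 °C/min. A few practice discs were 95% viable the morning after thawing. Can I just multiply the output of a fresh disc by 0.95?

That multiplication could leave you badly underdosed. Boxes with identical ratings can differ about threefold in cooling time, and cells cooled too quickly may stain alive next morning, yet secrete little, stop dividing and die later.

Before Friday, log a probe in a vial of freezing medium inside the loaded box, over about four runs. Going from −10 to −40 °C should take roughly 30 minutes. If it is much quicker, add insulation and remeasure. Then compare pilot discs with unfrozen ones for death, cell number and VEGF at 24 and 96 hours. Divide your target by the measured four-day output per thawed disc.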